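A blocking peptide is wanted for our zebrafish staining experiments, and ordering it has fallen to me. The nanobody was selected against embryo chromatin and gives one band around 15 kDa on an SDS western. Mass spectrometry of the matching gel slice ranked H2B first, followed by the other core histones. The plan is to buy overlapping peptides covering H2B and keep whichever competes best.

The whole order assumes that H2B alone carries the epitope, and neither result shows that. The slice holds several histones, and overlapping partners can probably refold together after transfer. If this nanobody needs H2A–H2B, every peptide could fail.

Before spending anything, I will blot extract, the four individual histones, H2A with H2B, H3 with H4, and the full set. Mixtures will be equimolar, with roughly 1 µg of each histone and matching amounts in the single lanes. I must keep our gel and transfer settings, because sharper separation might pull partners apart.

If H2B reacts alone, peptides are worth trying. If only a pair reacts, I will soak strips of each member in its soluble partner or in buffer, wash, and probe, expecting signal only where both have met. An ELISA of individual histones, assembled pairs and nucleosomes should agree, controlled with an unrelated nanobody and conventional histone antibodies. In that event I will propose the assembled complex as our blocker.

The precedent is just one nanobody, so I cannot guess the odds, but the first check costs one gel.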